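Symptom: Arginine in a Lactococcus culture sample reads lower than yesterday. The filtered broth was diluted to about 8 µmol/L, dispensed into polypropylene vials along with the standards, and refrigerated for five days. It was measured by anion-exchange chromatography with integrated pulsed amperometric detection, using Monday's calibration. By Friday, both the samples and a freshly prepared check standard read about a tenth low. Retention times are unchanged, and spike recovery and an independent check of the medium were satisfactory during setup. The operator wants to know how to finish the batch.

Likely cause: The electrode's response has fallen since calibration.

With dilute arginine on this system, the container deserves a moment's thought. Arginine is barely retained, and unwashed glass vials give a peak at almost the same position. That peak grows during refrigeration, so stored samples can read too high against fresh standards. Here, however, everything was held in polypropylene, so the glass contribution is absent. Polypropylene may give a slight negative signal, but it is stable and would not explain a decline over the week.

The fresh check standard has dropped by the same proportion as the samples. This points to ordinary electrode aging, which can lower the response within days.

Remedy:

1. Prepare a new set of standards in the same polypropylene vials.
2. Recalibrate across the verified range, for example 1.5–30 µmol/L with a quadratic fit.
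3. Confirm the curve with a separately prepared check standard.
4. Reinject the affected samples, and rerun standards regularly through the batch.

Report the recalibrated values as usual, without a container correction.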